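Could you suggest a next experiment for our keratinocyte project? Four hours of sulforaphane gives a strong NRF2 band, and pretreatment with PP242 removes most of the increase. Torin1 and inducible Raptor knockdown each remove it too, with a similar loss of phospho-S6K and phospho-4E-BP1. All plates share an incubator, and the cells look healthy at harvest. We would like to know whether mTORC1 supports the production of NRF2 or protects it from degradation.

You can go straight to that question. I would hesitate if the effect were confined to PP242, which can stop NRF2 induction in HEK293T cells when Torin1, rapamycin and starvation do not, probably by acting off-target. The evidence is limited and varies between labs, so it needs checking in each system. Your Torin1 and Raptor results already supply that check and support a role for mTORC1.

Treat cells with vehicle or Torin1, each with and without 2 μM MLN4924 for three to four hours. You can use 10 μM MG-132 instead. Run the sulforaphane pairs alongside, and blot NRF2, a loading control and your two phosphorylation markers.

For each independent repeat, subtract normalized NRF2 without the degradation blocker from normalized NRF2 with it. Then compare that increase directly between Torin1 and vehicle.

A smaller increase points toward reduced production, so follow it with NRF2 mRNA and translation measurements. A normal increase argues against reduced synthesis, and I would then measure NRF2 turnover during sulforaphane treatment. Your Raptor line will suit either follow-up.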